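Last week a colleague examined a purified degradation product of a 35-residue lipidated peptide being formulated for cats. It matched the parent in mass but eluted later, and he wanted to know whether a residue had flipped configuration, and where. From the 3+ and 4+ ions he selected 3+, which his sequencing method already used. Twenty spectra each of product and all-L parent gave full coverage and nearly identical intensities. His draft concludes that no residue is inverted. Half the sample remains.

Only the 3+ precursor was fragmented, although 4+ was available. In a long lipidated peptide, 3+ can supply a complete ladder yet show nothing of a D-residue that 4+ exposes. Its less mobile protons are no guarantee of stereochemical sensitivity, so the conclusion should be withdrawn.

He should spend the remainder on 4+, ideally after comparing both charges with a known central epimer, since this behaviour has been little tested across sequences. He should acquire about twenty HCD spectra of each material at 20% normalised collision energy, match b and y ions within 10 ppm with charges separated, and scale each intensity to the matched sum.

He should then subtract parent from product for each y²⁺ ion and t-test the differences, checking that separate parent runs agree. The greatest significant increase, at y(n), suggests inversion near residue 35 − n or 34 − n. That supports a window of about three residues, to be confirmed synthetically. Even another flat result would not establish an all-L structure, because the marker is only known to appear for central positions.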